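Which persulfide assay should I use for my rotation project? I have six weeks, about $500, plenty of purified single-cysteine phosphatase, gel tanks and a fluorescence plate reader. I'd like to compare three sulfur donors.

I'd use a PEG-maleimide gel shift, run with and without DTT. With one cysteine it is easy to read: both thiol and persulfide shift, but the thiol keeps its PEG on reduction while the persulfide loses it. The 5 kDa reagent and spin desalting columns should fit your budget, though price the donors first.

Reduce the protein with 5 mM DTT for 30 minutes, then desalt into degassed HEPES at pH 7.4 with 100 mM NaCl and 1 mM EDTA. Treat 20 µM protein with fresh donor, starting at 100 µM for 15 minutes. Save an unlabeled aliquot, desalt the rest straight into PEG-maleimide and SDS (5 mM and 1% final), leave for 30 minutes, then split and give half 50 mM DTT. Run about 2 µg per lane, unboiled, in non-reducing buffer and stain with Coomassie, keeping DTT lanes well apart. If free PEG distorts the bands, remove it by acetone precipitation.

Quantify the fraction of total protein that loses its PEG shift. Include untreated protein, which should shift completely and resist DTT, a peroxide-treated control, and the unlabeled aliquot for each donor condition. Sulfur-bridged dimers can break during labeling and pass for persulfide, so measure any dimer in that unlabeled lane. Report the result as DTT-cleavable labeling, since longer sulfur chains also count, with the dimer fraction alongside.

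Spend two weeks establishing the controls, three on dose and time comparisons with three independent repeats, and keep one spare. Match donors by transferable sulfur where you can. Pure sulfide does not persulfidate a reduced thiol, so signal from NaHS usually reflects polysulfide contamination or oxidation.

Your plate reader makes a useful companion: if the cysteine is catalytic, loss of DiFMUP activity will quickly identify doses worth running on gels, although other oxidation also inhibits. SSP4 is better for comparing how much sulfane sulfur the donors supply. If the shift won't resolve, fall back on cold cyanolysis of thoroughly desalted protein, which is cheap and suits your plentiful supply, provided you can read absorbance at 460 nm.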